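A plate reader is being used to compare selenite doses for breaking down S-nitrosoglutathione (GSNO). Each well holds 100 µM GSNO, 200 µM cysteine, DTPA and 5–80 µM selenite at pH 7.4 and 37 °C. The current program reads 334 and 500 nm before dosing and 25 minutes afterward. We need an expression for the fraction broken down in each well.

Begin with everything that contributes to a well's reading. For path length l,

A(t) = A334 − A500 = εl[GSNO] + P(t).

P comes from secondary products of the selenite and thiol mixture. They contribute unequally at the two wavelengths, so P survives the subtraction. Dividing by the GSNO-only reading, A_start, gives

apparent fraction lost = true fraction lost − P(t)/A_start.

This error is large because GSNO absorbs weakly. At a 0.5 cm depth, A_start is about 0.045, so a P of 0.02 would make an exhausted well look roughly half reacted. Deeper filling scales both terms alike.

With cysteine and 10 µM selenite, GSNO vanishes in about five minutes, after which P climbs to a plateau. The best estimate therefore comes from the trough:

fraction lost ≈ (A_start − A_min)/A_start.

Reprogram the reader to collect spectra every 30 seconds for 30 minutes, starting only as many wells as it can follow. Report each trough's time, and check that the 334 nm band has disappeared. If the trace rebounds, call the fraction a lower bound, since P may already be positive at the trough.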